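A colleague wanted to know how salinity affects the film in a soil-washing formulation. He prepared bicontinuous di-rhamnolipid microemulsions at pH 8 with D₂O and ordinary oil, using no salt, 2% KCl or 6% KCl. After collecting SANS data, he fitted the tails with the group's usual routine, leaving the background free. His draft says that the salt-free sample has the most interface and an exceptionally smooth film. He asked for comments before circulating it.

Neither conclusion is supported yet. Deprotonated di-rhamnolipid without salt can produce a shoulder across the entire high-q range. Fitting I = Kq⁻⁴exp(−q²t²) through it can understate the roughness t and overstate the area by something like half, while a free background conceals the mismatch.

He should constrain the background independently, refit, and plot q⁴exp(q²t²)I against q. If no plateau emerges for plausible backgrounds and t values, he must withhold t and drop S/V or flag it as a probable overestimate. Narrowing the range is no remedy.

He should also obtain the period d and correlation length ξ from Teubner–Strey peak fits and compute a = (d/2)(S/V)/[φ(1−φ)], where φ is the oil fraction of oil plus water. Geometry predicts about 6–7, so values near 10 point to inflation.

Salt weakens the shoulder, but even salted samples with plateaus yield only apparent values, and their areas cannot replace the salt-free one. The draft should compare d and ξ instead. The shoulder's origin is unsettled, so assigning it would require contrast variation.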